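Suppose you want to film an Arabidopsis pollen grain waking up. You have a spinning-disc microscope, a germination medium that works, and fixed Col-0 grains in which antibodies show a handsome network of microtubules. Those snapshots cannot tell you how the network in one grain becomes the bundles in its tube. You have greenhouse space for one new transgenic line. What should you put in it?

Put in LAT52::mCherry-MBD, the MAP4 microtubule-binding domain tagged at its N-terminus. It labels both grains and tubes. Many of you would have picked tagged tubulin, but in grains that mostly gives a haze, even if you express a pollen isoform from its own promoter in its own mutant. EB1 fusions will not rescue you either. Pick a moderately bright line, because binding domains can bundle microtubules, and confirm that germination, growth and fertility stay normal. Laboratories have had mixed results, so check both stages against wild-type antibody staining before trusting your movie.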